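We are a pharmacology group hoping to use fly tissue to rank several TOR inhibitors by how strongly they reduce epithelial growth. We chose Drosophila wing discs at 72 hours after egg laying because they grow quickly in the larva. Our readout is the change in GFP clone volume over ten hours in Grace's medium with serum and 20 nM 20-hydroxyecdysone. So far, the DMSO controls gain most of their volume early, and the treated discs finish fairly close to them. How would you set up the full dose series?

A ten-hour volume change sums all the growth that both the drug and the medium allow. If controls slow early, there is little left to inhibit, and different compounds look alike. Young discs can do this in a medium developed for older ones, perhaps because extracellular adenosine, which larvae clear enzymatically, inhibits proliferation.

Establish sustained control growth first. Supplement each 50 ml of medium with 41.5 µl of fresh 10 µg/ml adenosine deaminase, giving 8.3 ng/ml. Place sibling discs directly into medium with the enzyme or its buffer, both containing your usual DMSO. Compare late mitoses and hourly rates, calculated as ln(V₂/V₁) divided by elapsed time, and keep unimaged discs as a phototoxicity check. This comparison matters because neither the size of the benefit nor the ideal dose is established.

If growth lasts longer, include the enzyme at every drug concentration, using one enzyme preparation and one serum lot. Otherwise, investigate oxygenation, compression and insulin signalling. I would not start with insulin, which feeds into the pathway you are testing, or methoprene, which reportedly does not help.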